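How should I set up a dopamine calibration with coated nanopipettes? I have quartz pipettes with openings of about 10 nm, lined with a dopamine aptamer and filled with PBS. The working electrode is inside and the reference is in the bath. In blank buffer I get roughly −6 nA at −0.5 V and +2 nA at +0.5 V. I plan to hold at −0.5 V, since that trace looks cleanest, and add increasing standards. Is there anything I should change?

Calibrate at +0.5 V, where you have only 2 nA. Your larger current may barely respond.

The commonly used dopamine aptamer contracts on binding. This packs its charge more densely and strengthens rectification, making the large current larger and the small current smaller. The compacted DNA is also thought to slow ions, which reduces both currents. At negative bias those effects roughly cancel, whereas at positive bias they both push the current down.

Record a full voltage sweep for the blank and every standard. At +0.5 V, plot (I − I0)/I0 against concentration, where I0 is the blank current. Expect a fall on the order of a tenth at saturation. Include very dilute standards, because the response can level off well below the solution Kd.

As a check, compute r = log10(|I(+0.5 V)|/|I(−0.5 V)|). Yours starts near −0.5 and should become more negative, while a pipette with scrambled DNA should not respond. The evidence for this behavior is narrow and cancellation can be incomplete, so plot both polarities for your own pipettes.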